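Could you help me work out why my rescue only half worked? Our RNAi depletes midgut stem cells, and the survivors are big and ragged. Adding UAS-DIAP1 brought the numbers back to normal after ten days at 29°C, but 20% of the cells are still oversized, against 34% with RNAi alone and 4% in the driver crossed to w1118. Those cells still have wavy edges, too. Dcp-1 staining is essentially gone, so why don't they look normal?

The leftover enlargement may come from DIAP1 itself. Normal numbers and no Dcp-1 suggest the block worked, but DIAP1 alone can enlarge these cells, and larger ones tend to have wavier edges. You need a DIAP1-only control to tell.

Alternatively, DIAP1 has stopped the cells dying without fixing the defect your RNAi causes. Stem cells that cannot divide often keep growing or become polyploid, so restoring their shape would take an RNAi-resistant version of your gene.

The big cells could also be enteroblasts or immature enterocytes retaining GFP. Knockdown may push differentiation, and DIAP1 can preserve enteroblasts that would normally die. Also, a second UAS transgene can dilute Gal4, so the drop from 34% to 20% may partly reflect weaker knockdown.

I'd repeat the ten days with your three genotypes, plus DIAP1 alone and RNAi with UAS-lacZ. Improvement with lacZ indicates dilution. Only enlargement beyond DIAP1 alone supports an apoptosis-independent size defect, and similar enlargement is inconclusive. Compare shape between similarly sized cells, with guts as replicates. If rescued cells are as ragged as with RNAi alone, and more so than with DIAP1 alone, apoptosis probably isn't the main cause.

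Stain for Delta, Pdm1 and PH3, and measure integrated DAPI. Large Delta-positive cells with few mitoses suggest arrest, whereas Pdm1-positive polyploid cells suggest differentiation. If that is ambiguous, MARCM clones will show whether the cells can divide.

Meanwhile, recount your existing images as oversized cells per area, gut by gut. If total numbers rose 1.7-fold, 34% and 20% represent the same number of big cells.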